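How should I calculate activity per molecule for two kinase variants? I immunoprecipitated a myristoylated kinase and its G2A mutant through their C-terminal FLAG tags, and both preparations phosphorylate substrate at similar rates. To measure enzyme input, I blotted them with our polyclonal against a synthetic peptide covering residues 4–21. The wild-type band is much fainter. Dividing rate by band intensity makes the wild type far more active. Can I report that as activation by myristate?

An antiserum against an unmodified N-terminal peptide can be nearly blind to myristoylated protein on a denaturing blot, even when the peptide omits Gly2. Your wild-type denominator may therefore be far too small, creating apparent activation.

Reblot dilutions of both preparations with anti-FLAG, and divide each rate by its FLAG signal within the linear range. Evidence for this masking is limited to one serum, so check yours by comparing peptide-to-FLAG ratios. A much lower ratio for the wild type means that your serum undercounted it.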